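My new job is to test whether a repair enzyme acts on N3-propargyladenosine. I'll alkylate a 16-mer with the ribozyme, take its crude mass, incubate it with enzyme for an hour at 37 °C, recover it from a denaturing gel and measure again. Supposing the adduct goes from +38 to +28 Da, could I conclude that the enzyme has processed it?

More than the treatment separates my two measurements. Recovery does too, and any processing of an unusual molecule can manufacture the very species being sought. PCR on unspliced plant bZIP60 template gives a small peak of spliced size, probably because hairpins disturb copying, and so suggests splicing where there was none.

My gel could likewise earn the enzyme false credit. In fact, gel purification alone takes this adduct from +38 to +28 Da, apparently completely. The ring probably opens to a +56 formamide, then deformylates to an aminoimidazole that still clicks. That drop would tell me nothing about repair.

I'll carry a no-enzyme sample through everything, and measure both samples before and after the gel against unmodified RNA. Only a difference between them counts as enzyme activity.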